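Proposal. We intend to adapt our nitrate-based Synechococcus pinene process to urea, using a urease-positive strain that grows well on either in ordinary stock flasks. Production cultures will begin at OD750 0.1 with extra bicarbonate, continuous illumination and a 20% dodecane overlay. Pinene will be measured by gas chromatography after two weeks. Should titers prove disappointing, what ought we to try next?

Review. Most readers will ask whether the strain can use urea, but its growth in stock flasks answers that.

What the proposal lacks is a test of two separately acceptable conditions together. A handicap can go unnoticed until a second, modest demand makes it limiting. In purified DNA repair reactions, for example, a defective protein can keep pace with the normal one until the salt is raised slightly.

Your nitrate process tests dodecane without urea, and your stocks test urea without dodecane. In Cyanothece PCC 7425, this solvent is nearly harmless on nitrate but holds back dilute urea cultures. The cause is unknown, so I can only suspect the same in your organism. If it occurs, you might rebuild a perfectly adequate pinene pathway to cure a growth problem.

I would try overlay timing first, since trapping from the outset can lose more product than it preserves, and any new medium warrants a new tolerance check. Compare dodecane at inoculation, at 72 hours and never, in triplicate, alongside controls with 2 mM nitrate per 1 mM urea. Divide each culture's growth by its solvent-free counterpart's. If that ratio stays low despite the delay, wait longer or inoculate more densely. Adopt whichever schedule gives most total pinene per culture volume.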